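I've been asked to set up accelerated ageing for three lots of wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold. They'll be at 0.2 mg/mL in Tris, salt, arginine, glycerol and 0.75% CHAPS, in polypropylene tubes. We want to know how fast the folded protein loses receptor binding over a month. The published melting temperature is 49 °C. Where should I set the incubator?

Every tube has the same supporting ingredients, all far more abundant than the protein. At such an excess even feeble binding can change a protein's behaviour, and comparing lots would never reveal it. Phosphate buffer does this to the enzyme KPC-2: it competes with substrate, so the enzyme looks inefficient although the curves fit nicely.

My candidate is CHAPS, which probably binds the greasy surfaces exposed by unfolding. If it lowers the melting point, I could mistake the decay of unfolded protein for ordinary ageing.

This construct does melt near 37 °C in 0.75% CHAPS, and 49 °C is the detergent-free figure. A customary 37 °C hold would start half unfolded. CHAPS isn't the proven cause, and other labs see shifts in either direction with other proteins, so I'll check by following tryptophan fluorescence from 20 to 95 °C, with and without it. I'll incubate below the onset in our formulation, 10–12 °C under the midpoint, which should mean about 25 °C.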